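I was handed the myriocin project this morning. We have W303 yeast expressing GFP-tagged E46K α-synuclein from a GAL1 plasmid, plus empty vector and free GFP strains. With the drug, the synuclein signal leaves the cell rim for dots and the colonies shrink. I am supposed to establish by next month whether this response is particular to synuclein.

What else would do this? Neither control sends anything to the membrane. Blocking sphingolipid synthesis can make ordinary GFP punctate and toxic once it carries a plasma membrane anchor, while sparing free GFP. I can't claim specificity yet.

I'll make GFP ending in Ste18's final nine residues, using our plasmid, and check for rim localization, comparable abundance and harmlessness without drug. Then I'll treat everything together, counting dots at six hours and calculating treated over untreated growth at three days. Whatever anchored GFP reproduces, I'll call general. Only E46K's excess remains a candidate.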